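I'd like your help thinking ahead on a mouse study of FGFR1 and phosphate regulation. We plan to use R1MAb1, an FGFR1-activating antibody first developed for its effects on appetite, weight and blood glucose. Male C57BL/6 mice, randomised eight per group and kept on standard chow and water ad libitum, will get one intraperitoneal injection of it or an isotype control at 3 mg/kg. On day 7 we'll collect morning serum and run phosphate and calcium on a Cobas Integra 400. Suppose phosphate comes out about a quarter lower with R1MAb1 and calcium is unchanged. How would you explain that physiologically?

Serum phosphate is set largely by reabsorption in the proximal tubule. FGF23 normally reduces this through FGFR1 and Klotho, lowering the transporters NaPi-IIa and NaPi-IIc. An activating antibody could stimulate that pathway directly and also increase FGF23 production through FGFR1 in bone. Antibody persistence makes an effect at day 7 reasonable.

The main alternative is reduced eating, since R1MAb1 suppresses appetite and the controls feed freely. However, standard chow supplies ample phosphate, and a normal kidney responds to lower intake by reclaiming nearly all that it filters. A sustained fall of a quarter would probably require severe food restriction or abrupt refeeding. Moderate appetite loss may contribute, but is unlikely to explain most of it.

The likeliest explanation is therefore renal phosphate wasting from increased FGF23-type signalling. Unchanged calcium fits, because parathyroid hormone and bone can defend calcium even if calcitriol falls. Serum chemistry alone cannot separate direct renal activation from increased FGF23 secretion. Intact FGF23 and paired urine and serum phosphate and creatinine would test the explanation: phosphate excretion should be inappropriately high, whereas dietary shortage would make it very low. A pair-fed group would quantify any contribution from appetite.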